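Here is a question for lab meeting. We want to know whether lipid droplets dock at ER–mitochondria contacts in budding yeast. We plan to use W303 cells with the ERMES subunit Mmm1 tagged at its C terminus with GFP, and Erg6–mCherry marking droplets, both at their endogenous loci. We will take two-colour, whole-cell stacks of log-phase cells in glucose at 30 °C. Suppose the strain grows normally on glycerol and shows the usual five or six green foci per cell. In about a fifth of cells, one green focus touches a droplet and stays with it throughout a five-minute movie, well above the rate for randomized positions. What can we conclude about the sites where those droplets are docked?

A droplet stays beside an Mmm1 focus for five minutes, much more often than randomized positions predict. Passing encounters are therefore a poor explanation. Whole-cell stacks guard against overlap in projection, and a small colour misalignment would not make independent objects stay together.

Next, ask what makes a green focus a contact site. Mmm1 is anchored in the ER and reaches mitochondria through its ERMES partners. Green fluorescence tells us where Mmm1 has gathered, but neither colour shows a mitochondrion. Could something in this strain gather it elsewhere?

Erg6 is a sterol enzyme as well as a marker, and some resides in the ER, but bright droplets should be easy to distinguish. Glucose represses respiration and reduces mitochondrial volume, but ERMES contacts persist. Neither obviously explains a misplaced focus.

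The GFP deserves more thought. It sits next to the lipid-binding domain through which Mmm1 assembles with Mdm12, so it adds bulk near a working surface, and some GFP variants also stick weakly to each other. Partly impaired assembly could leave a pool of Mmm1 clustered in the ER beside droplets, with no mitochondrion attached.

Does normal growth on glycerol exclude that? It shows that enough ERMES works to maintain respiring mitochondria, which four or five authentic foci could accomplish. Your observation concerns one focus in a fifth of cells, or about four percent of all foci. Neither growth nor the total count would reveal such a small abnormal population, and the whole claim rests on that population.

I would conclude with confidence that droplets associate stably with some Mmm1–GFP foci, but those sites are not yet established as ER–mitochondria contacts. Displacement by the tag is a risk, not a finding. Before naming them, image droplets, mitochondria and tagged Mdm34 together in cells with untagged Mmm1, and see whether docking persists at foci lying on mitochondria.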